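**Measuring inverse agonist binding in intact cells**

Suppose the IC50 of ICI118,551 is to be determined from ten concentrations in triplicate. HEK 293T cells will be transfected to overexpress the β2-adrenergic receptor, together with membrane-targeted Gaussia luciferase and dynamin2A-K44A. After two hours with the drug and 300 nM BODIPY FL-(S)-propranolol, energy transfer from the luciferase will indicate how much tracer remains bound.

Carry out the two-hour incubation on ice. At room temperature, low concentrations of ICI118,551 increase the bystander BRET signal in these cells, although simple competition could only decrease it. Blocking internalization with mutant dynamin does not prevent this, whereas chilling restores a normal one-site curve. After incubation, add 5 μM native coelenterazine and measure the 530/480 ratio at 27 °C. Express each change from tracer-free wells as a percentage of the tracer-only change. Fit one site, expecting roughly 10 nM, and, because cold alters binding, report the IC50 with its incubation temperature.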